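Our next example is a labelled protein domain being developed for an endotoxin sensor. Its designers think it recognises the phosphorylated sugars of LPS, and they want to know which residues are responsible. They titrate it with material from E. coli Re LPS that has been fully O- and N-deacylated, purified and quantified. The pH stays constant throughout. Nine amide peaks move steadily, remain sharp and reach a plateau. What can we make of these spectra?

When you hear Re LPS, ask whether the protein could reach the ligand. Intact rough LPS disperses badly, so nominal equivalents can greatly overstate what is accessible. With that material, you would turn to smooth LPS, whose O-antigen helps it disperse, and you would watch for signal loss on micelles.

But this sample was fully deacylated. The fatty chains that drive aggregation are gone, leaving a small, water-soluble sugar. We can trust its concentration and carry on normally.

For each amide, calculate √(ΔδH² + (0.14ΔδN)²). Mark the values above twice the standard deviation, and see whether those residues sit together on the structure. Then fit their curves to Δδ = Δδmax × [L]/(Kd + [L]), obtaining free ligand as total minus bound within the fit. Here the plateau can be read as saturation. You may report both a binding region and a Kd, provided you say that they describe the deacylated ligand.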